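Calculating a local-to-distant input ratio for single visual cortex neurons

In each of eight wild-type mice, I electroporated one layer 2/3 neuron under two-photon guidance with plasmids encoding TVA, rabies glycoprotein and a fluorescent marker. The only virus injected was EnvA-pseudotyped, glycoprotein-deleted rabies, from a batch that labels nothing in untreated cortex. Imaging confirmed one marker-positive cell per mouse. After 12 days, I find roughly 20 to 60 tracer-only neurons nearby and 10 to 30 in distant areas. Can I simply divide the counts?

Yes, you can. Local counts need a background correction when a Cre-dependent helper virus has been injected into the tissue. That helper enters many neurons, and some make enough TVA without Cre to take up the tracer directly while showing no tag. With few starters, those cells can make up much of the apparent local input, so one measures them in no-Cre animals with matched survival and subtracts them.

You delivered TVA by electroporating one visually confirmed neuron. There is no surrounding population carrying a helper virus, so that source of background is absent. Your test in untreated cortex covers the separate issue of unpseudotyped particles. Proceed with the ordinary analysis.

1. Define the local boundary once, and apply the same boundary and section sampling to all eight mice.
2. Confirm the single starter in each brain's histology and leave it out of the counts.
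3. Count tracer-positive, marker-negative neurons inside the boundary (L) and outside it (D), taking care not to count a cell twice in adjacent sections.
4. Calculate L/D for each mouse and show all eight values alongside their counts.
5. Summarise the group as mean L divided by mean D. For an approximate 95% interval, resample the eight mice with replacement a few thousand times, keeping each mouse's L and D together, and take the 2.5th and 97.5th percentiles of the recalculated ratio.
6. If the interval lies above 1, report that local labelled inputs outnumber distant ones. If it includes 1, say that the data do not settle which is larger.

State the 12-day survival, because labelling builds up over time. Also describe the result as a ratio of labelled neurons. Rabies reaches only a fraction of a cell's inputs, and that fraction may differ between pathways.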